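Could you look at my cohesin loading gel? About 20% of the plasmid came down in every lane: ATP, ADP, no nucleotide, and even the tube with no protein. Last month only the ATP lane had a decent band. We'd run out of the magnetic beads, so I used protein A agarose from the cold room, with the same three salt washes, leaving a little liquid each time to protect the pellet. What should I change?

The agarose and the leftover wash liquid are the likely culprits, since the plasmid comes down without protein. A 20% background could easily hide your ATP signal. Go back to magnetic beads when you can, and meanwhile tackle these in order:

- Free plasmid is probably carrying over in and above the pellet. Use about 10 µl of packed beads and five 1 ml washes, resuspending fully each time. An empty mini spin column lets you drain them without losing any. Transfer to a fresh tube before elution.
- DNA may be sticking to the resin. Block for an hour with 1 mg/ml BSA, and wash with 500 to 750 mM NaCl plus 0.1% Triton X-100.
- The cold room stock may be old or previously used. Try an unopened bottle if its history is uncertain.

Before spending more cohesin, run three tubes containing just plasmid and beads: your current method, thorough washes, and thorough washes with blocked beads. If washing alone clears the band, it was carryover. If blocking is also needed, it was sticking. Aim for under 1% of input, then repeat your four conditions.

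If the background persists, borrow magnetic beads or wait for the order. If it clears but the ATP band goes too, blot the bead fraction for cohesin, because protein A binds some antibodies poorly, notably mouse IgG1.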